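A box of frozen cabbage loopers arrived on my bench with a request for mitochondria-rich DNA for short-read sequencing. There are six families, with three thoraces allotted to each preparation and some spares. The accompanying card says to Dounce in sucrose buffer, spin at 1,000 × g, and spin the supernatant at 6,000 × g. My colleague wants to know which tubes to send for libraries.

Labeling the 6,000 × g pellet "enriched" would send off DNA that is probably no more mitochondrial than whole thorax, and possibly less. The slow spin leaves considerable nuclear DNA behind, which the second spin collects. I will therefore transfer the second supernatant, centrifuge it at 13,000 × g, and submit DNA from that pellet. I cannot assume the cutoff suits loopers, so I will first vary the middle force on spares, judging final pellets by yield and by their mitochondrial-to-nuclear qPCR ratio relative to homogenate.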